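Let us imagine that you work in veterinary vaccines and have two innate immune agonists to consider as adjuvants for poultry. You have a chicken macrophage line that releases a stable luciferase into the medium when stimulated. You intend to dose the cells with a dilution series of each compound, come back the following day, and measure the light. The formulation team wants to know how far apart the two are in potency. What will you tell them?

The word that should catch your ear is "stable". That enzyme piles up, so tomorrow's light contains the whole history of the response. Divide the two EC50s and you have a ratio for that stopping time, with no way of seeing whether another would give the same answer.

How much can it matter? In human THP-1 interferon reporter cells, the STING agonist diABZI-3 beats SR-717 at both 8 and 24 hours, but the margin is some 70 times wider at 24. It also brings STING phosphorylation to a peak about an hour later at equally effective doses, and the chances are that this slow start accounts for some of the widening. For your chicken cells, take that as a reason to look. You cannot borrow the 70 as a correction.

So choose two times, say 8 and 24 hours, even if your compounds bind in similar ways. Make the dilution series long enough to survive a 100-fold shift, and confirm that you see the bottom and top of every curve. Do three independent experiments. In each, calculate R, the EC50 of compound B divided by that of compound A, at both times. Subtract early log R from late log R, and test whether those differences depart from zero.

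Now the road forks. If R holds within error, give the team one number and the window it covers, and spare yourself the time course.

If R moves, give them both numbers with their hours, and take a later reading to see whether it settles. Then ask whether one compound starts sooner. You might follow an upstream phosphorylation event from half an hour to six hours, with each compound at its EC80. Write down which readout time defined those doses. They may be very different concentrations, so a delay alone cannot be pinned on binding mode.

Either way, book the luminometer twice before you promise the team a number.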